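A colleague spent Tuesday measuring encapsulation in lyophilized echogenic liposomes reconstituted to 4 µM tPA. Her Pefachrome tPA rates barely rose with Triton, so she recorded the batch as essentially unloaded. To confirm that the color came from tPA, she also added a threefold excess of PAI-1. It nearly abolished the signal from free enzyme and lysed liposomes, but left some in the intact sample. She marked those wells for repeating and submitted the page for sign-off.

The wells marked for repeating contain the encapsulation measurement. Her inhibitor evidently works, because it stopped both free and detergent-released enzyme. What it spared in the intact sample was tPA shielded by the liposomes. Such enzyme can still cleave a small peptide, which explains why Triton added so little and why her calculation treated it as external.

She should withdraw the “unloaded” entry and calculate 100 × (intact rate with PAI-1)/(intact rate without it). The same ratio for the lysed pair gives the background, which she can list alongside or subtract for a conservative figure. Before I sign, she should also increase the PAI-1 dose and confirm that the surviving rate has reached a plateau.

This behavior is not seen equally in every lab, so she should check how Triton affects free tPA and correct her lysed rate accordingly. If it then clearly exceeds the intact rate, the better estimate is 100 × [1 − (rate removed by PAI-1 in intact liposomes)/(corrected lysed rate)]. Either figure establishes shielding, although neither proves that the enzyme sits in the lumen.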